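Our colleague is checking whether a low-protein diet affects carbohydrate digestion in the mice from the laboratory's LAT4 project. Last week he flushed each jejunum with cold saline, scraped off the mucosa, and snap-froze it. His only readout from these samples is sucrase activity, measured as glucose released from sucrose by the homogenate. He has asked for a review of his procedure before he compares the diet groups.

The collection suits this assay, and he should carry on. Scraping becomes a problem when the aim is to blot a fragile membrane protein such as LAT4. Cells are probably broken open among mucus and digestive proteases, and the full-length band can be lost despite prompt freezing. For that purpose I would ask for well-washed tissue and villi detached in cold EDTA.

His sole measurement, though, is sucrase activity. Sucrase normally works on the luminal face of the brush border, bathed in pancreatic proteases, so contact with them is part of its ordinary life. Mucosal scrapings are the standard material for this assay, and isolating villi would add work without solving any problem.

He should homogenise on ice, incubate with sucrose at 37°C, and confirm that glucose release is linear with time and sample amount. After subtracting sample and substrate blanks, he can express activity as micromoles of glucose per minute per milligram of protein. He should compare matching jejunal regions, counting each mouse as one replicate.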